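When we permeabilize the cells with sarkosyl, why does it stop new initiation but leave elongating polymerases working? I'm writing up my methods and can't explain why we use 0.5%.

Initiation depends on protein contacts that sarkosyl, an anionic detergent, readily disrupts, so polymerase and its initiation factors cannot assemble at a promoter. An elongating polymerase is far more stable because it is clamped around the DNA and the RNA-DNA hybrid, and it needs no additional factors to add nucleotides.

The conventional 0.5% does three jobs:

1. It permeabilizes the cells, letting endogenous nucleotides out and labeled ones in.
2. It comfortably exceeds the concentration needed to block initiation, so signal comes from polymerases already engaged.
3. It strips histones and pausing factors from the template, letting even paused polymerases run on. Backtracked, arrested ones generally do not restart.

For your methods, you could write: "Cells were permeabilized with 0.5% sarkosyl, which prevents new initiation while allowing transcriptionally engaged polymerases to elongate." Hawley and Roeder (1985) is the classic reference for sarkosyl's concentration-dependent effects on Pol II initiation. Check whether your 0.5% refers to the permeabilization step or the final reaction, and report both if they differ.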